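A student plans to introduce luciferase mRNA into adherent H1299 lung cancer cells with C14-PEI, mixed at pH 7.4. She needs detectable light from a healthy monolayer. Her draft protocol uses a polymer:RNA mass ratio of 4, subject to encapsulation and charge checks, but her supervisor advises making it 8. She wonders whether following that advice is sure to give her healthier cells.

**1. What happens if she keeps her draft?**

She gets micron-sized aggregates that pass both checks, with almost complete encapsulation and a zeta potential close to +40 mV. Expression is much stronger than at ratio 8, and viability is lower. Aggregation is the probable reason for both, although the mechanism has not been settled.

**2. Will doubling the polymer work?**

Yes. For this carrier in adherent lung cancer lines, ratio 8 gives particles around 300 nm across and viability above 80%. The price is a reporter signal about eight times weaker, or weaker still, though nearly all cells express. Acidifying the ratio 4 mixing step to pH 5.4 also repairs size and survival, but takes away even more signal, so it is only a fallback.

**3. What should she do at the bench?**

She should incubate 500 ng mRNA with 4 µg C14-PEI in 100 µL of 10 mM HEPES, pH 7.4, for 1 hour at room temperature. She should size the particles after complexation and in medium, read viability alongside luminescence, and write ratio 8 into her protocol.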